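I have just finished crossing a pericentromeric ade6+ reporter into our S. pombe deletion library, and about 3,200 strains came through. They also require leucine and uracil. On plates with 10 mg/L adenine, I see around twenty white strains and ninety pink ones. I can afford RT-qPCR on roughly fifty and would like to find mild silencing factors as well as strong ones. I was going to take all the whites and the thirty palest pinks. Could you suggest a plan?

Choose your candidates by how well they grow with no adenine, taking the top two of four growth classes and setting aside no places for pinks. Your whites are likely to be good candidates, since either readout finds severe defects. The gain is in the remaining slots, where intermediate growth can be around four times richer in known silencing genes than intermediate colour.

1. Repin the entire library, including red strains, in quadruplicate on PMG with leucine and uracil but no adenine. Make a matching set with adenine so that you can recognise sick strains.
2. Put wild type, clr4Δ and sir2Δ on the plates. Allow about five days at 32°C, and score when the mild sir2Δ control is clearly ahead of wild type.
3. Record colony size as 1 (strong), 2 (intermediate), 3 (a little above wild type) or 4 (like wild type).
4. Advance all strains scoring 1 or 2, even if their colour is unchanged. Keep your colour scores as supporting notes. If you have fewer than fifty, there is no need to top up.
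5. Check the boundary, because this advice rests on limited evidence from one insertion site. In every growth and colour class, divide known silencing genes by total strains. Go further down the growth ranking if known genes are still appearing, and confirm that you have captured mild ones.
6. Test the deletions by PCR, both in candidates and in expected genes that failed to score. An apparent miss may still carry the gene.
7. Run RT-qPCR on native centromeric transcripts, using at least twice wild type as your threshold.
8. Give the negatives a ura4+ reporter at the same site to distinguish adenine-specific artefacts from general effects on reporter silencing.

Some strains that are only pink may be real, and weak effects such as those of SHREC mutants can slip through, so do not present the list as exhaustive.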